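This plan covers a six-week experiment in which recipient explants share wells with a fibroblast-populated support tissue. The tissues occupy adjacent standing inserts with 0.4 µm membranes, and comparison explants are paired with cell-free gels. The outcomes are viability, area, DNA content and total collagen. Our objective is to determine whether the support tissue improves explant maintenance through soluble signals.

**Rationale.** A difference between arms cannot by itself establish soluble signaling. Fibroblasts can enter a neighboring insert in roughly three weeks, making contact and adding material that would be counted as explant growth. Good viability does not rule this out. Support for this concern is qualitative and mixed across laboratories, so we will test whether it applies here.

**Primary verification.** Source cells will carry a stable fluorescent label from the outset, because dyes dilute and neither cell shape nor collagen I reveals origin. Every explant, including any surface layer, will be tested for the label before bulk outcomes are interpreted. Support tissue will be the positive control, and unexposed explants will be the negative control.

**Supporting observations.** Additional wells will pair support tissue with an empty insert. Cells found there will establish crossover, but clean blanks will not clear other wells, since explants might attract cells. We will inspect floors, walls and explants weekly and record whether benefit or cell arrival comes first. Spare wells will be fixed at weeks two and three if live imaging is inadequate. At harvest, explants will be imaged before handling, and floors and both membrane faces will be stained for nuclei.

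**Estimation.** The crossover fraction will be the number of co-culture wells with source cells in the recipient insert divided by the number assessed. For each outcome, we will calculate the co-culture mean minus the control mean twice, first using all wells and then omitting those with crossover. Any crossover will prompt a repeat using hanging inserts or fresh plates at medium changes, with identical checks.

**Interpretation.** A further arm will receive filtered conditioned medium. Benefit in that arm will support contact independence. Lack of benefit will leave unstable factors and two-way signaling open. If separation cannot be verified, we will attribute any improvement to co-culture and state that contact was not excluded.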